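What does a blocker's label leave out? TPEN is used to remove zinc from cells, yet it strips copper too. Adding zinc prevents both actions, so even the customary rescue experiment can credit zinc with work done by copper.

The peptide GsMTx-4 is used to block force-sensitive channels during blood clotting. It also inhibits P2X1, an ATP receptor that helps clots grow, and so can inflate the channels' apparent importance. Investigators therefore block P2X1 in both groups first. Each reagent has a second target feeding the same measurement.

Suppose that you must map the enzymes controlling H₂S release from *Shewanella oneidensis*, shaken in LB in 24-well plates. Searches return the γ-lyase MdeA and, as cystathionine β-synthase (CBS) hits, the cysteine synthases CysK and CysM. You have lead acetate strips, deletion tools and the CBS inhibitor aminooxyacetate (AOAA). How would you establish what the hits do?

An inhibitor is again on offer for enzymes other than its namesake, and any effect on them will be booked under the wrong name.

| Reagent | Advertised target | Other target |
|---|---|---|
| TPEN | Zinc | Copper |
| GsMTx-4 | Force-sensitive channels | P2X1 |
| AOAA | CBS | Probably CysK, which shares its cofactor |

Unlike P2X1, CysK works against the signal, since it combines sulfide with O-acetylserine. Anyone scoring only for fading would therefore dismiss an important enzyme, and the assay needs room to move upward.

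In *S. oneidensis*, 50 μM AOAA raises H₂S even in LB, as does deleting cysK, most likely because sulfide consumption stops while MdeA continues. Compare wild type, the deletion and a complemented strain, with and without that dose. Expose 2% lead acetate strips for about 20 hours, keeping controls unsaturated, and normalize to density. If AOAA acts through CysK, it should barely affect the mutant.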